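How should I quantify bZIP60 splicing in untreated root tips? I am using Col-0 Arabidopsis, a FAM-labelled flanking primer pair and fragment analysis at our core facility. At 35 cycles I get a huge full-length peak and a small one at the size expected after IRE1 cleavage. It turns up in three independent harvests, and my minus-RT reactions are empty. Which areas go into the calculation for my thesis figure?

Most people divide the small area by the total, but that counts a PCR artifact as splicing. Amplifying across bZIP60's double hairpin can reproducibly generate that peak from unspliced template, which your minus-RT tubes lack. Run genomic DNA in parallel, at comparable unspliced input and under identical conditions, and subtract its signal. There may be nothing left. Also check a dilution series, because your huge peak may be saturated. If you cannot get both peaks linear together, drop percentages and give background-subtracted copies per microgram, calibrated against in vitro transcribed spliced RNA.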